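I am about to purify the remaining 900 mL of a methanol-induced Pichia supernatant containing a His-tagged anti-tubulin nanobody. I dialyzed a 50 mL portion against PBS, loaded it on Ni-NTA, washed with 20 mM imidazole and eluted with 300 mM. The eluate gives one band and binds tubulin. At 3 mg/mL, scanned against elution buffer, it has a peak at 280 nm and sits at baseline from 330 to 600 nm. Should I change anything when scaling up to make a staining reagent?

You can keep your procedure and simply scale the column.

The thing to consider with methanol-induced Pichia is a yellow pigment that sometimes binds the secreted protein, resists salt and imidazole, and goes unnoticed on gels. When present, it produces broad absorbance around 400 nm, and the remedy is an on-column wash with 20 column volumes of 1% LDAO detergent followed by 30 of plain buffer. Your untreated eluate is at baseline throughout 350–500 nm at a substantial protein concentration, so that wash has nothing to do. It would only add time and possible detergent carryover.

Here is how I would handle the rest.

1. Clarify the remaining supernatant and dialyze it against PBS as before. The larger volume makes this tedious, but raw medium can bind poorly to nickel resin.
2. Estimate the total product as eighteen times your small-scale yield, and choose enough Ni-NTA to hold it comfortably within the supplier's stated capacity.
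3. Equilibrate the resin in the buffer you used before. A suitable choice is 20 mM Tris, 150 mM NaCl, pH 8.0.
4. Load slowly by gravity, and keep the flow-through until you know that capture was complete.
5. Pass 20 column volumes of buffer with 20 mM imidazole over the bed to remove loosely held proteins.
6. Raise the imidazole to 300 mM and collect fractions of about one column volume each.
7. Run the load, flow-through, wash and fractions on a gel, then pool the clean fractions. If much product escaped capture, reload the flow-through on fresh resin.
8. Exchange the pool into your storage buffer and determine its concentration at 280 nm against the matching blank.

Repeat your scan and tubulin-binding test on the final pool as ordinary batch checks, then aliquot it and work out the dilution for staining.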